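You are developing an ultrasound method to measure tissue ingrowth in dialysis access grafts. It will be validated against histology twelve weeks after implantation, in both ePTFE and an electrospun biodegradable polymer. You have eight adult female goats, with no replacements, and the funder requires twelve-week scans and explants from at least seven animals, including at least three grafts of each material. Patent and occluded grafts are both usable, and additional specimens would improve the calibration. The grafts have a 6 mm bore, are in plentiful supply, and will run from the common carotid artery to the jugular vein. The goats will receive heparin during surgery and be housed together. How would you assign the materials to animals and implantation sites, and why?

There are eight goats, and seven must reach twelve weeks, so I can afford one loss. Grafts are plentiful and each neck has two sides. The attractive design is one graft of each material per goat, with sides randomised, giving sixteen specimens and a comparison within each animal.

If that design missed the funder's target despite good surgery, occlusion would not explain it, because blocked grafts still count. Variation between goats would not explain it either, since each scan is validated against its own histology. Failure would mean that two animals died or were euthanised early, so what matters is whether a second graft makes that appreciably likelier.

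A 6 mm connection from carotid to jugular is a low-resistance shunt that could carry a litre or more per minute, against a resting cardiac output of only several litres. Two would add a substantial, sustained cardiac load. Goats also depend heavily on the carotids for brain perfusion, and bilateral shunts would divert arterial blood while raising venous pressure on both sides. Heart failure, cerebral steal and head swelling are therefore credible risks, although I cannot put a rate on them. All eight animals would share that exposure, and trouble might emerge only after all had been implanted.

Heparin is short-acting, so its bleeding risk should pass quickly. Group housing allows knocks to the neck, but isolation brings its own stress. Rupture of the degrading polymer remains possible, and pairing would expose eight goats to it instead of four. Extra specimens would help calibration, but several matched imaging planes and sections per graft recover part of that benefit.

I would implant one graft per goat, randomising four to ePTFE and four to the polymer, with sides balanced and the opposite vessels untouched. Any single loss then leaves seven animals and at least three grafts per material. I am fairly confident that this best protects the required endpoint.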